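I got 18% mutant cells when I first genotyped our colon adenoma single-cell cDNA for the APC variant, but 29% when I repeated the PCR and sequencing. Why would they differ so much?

My best bet is a difference in allele detection. APC is modestly expressed, so many cells contribute only one or two molecules, and PCR sampling or depth can change their calls. I'd consider these causes in order.

1. Depth or input differed. Recovering more molecules reveals mutants previously called wild type or left uncalled. Downsample to equal depth and compare UMIs per cell. If one run still has fewer, its PCR sampled fewer templates.
2. The denominator or analysis changed. Run both through the same pipeline and report mutants among genotyped epithelial cells. With only 50 to 100 cells per run, this gap could be chance.
3. The repeat has more false positives. Extra cycles create chimeras, and carryover from the first PCR brings valid cell barcodes. Check the no-template control and require about three concordant reads per UMI.

The quickest test is to compare calls barcode by barcode. If the new mutants are epithelial cells that previously had little coverage, sensitivity probably explains it. If mutant calls also rose in immune and stromal cells, suspect artefacts. If these are nanopore reads, false calls can survive consensus, so also compare the runs using only barcode and UMI pairs assigned to APC in your Illumina expression data. That loses real molecules too, but is safer for deciding which cell types carry the variant. If both runs are clean, merge them, counting each cell and UMI combination once.

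If it remains unclear, run three independent PCRs with equal input, around 10 ng each, and minimal cycles. DNA VAF provides a rough cross-check, since even 29% may underestimate the true fraction.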